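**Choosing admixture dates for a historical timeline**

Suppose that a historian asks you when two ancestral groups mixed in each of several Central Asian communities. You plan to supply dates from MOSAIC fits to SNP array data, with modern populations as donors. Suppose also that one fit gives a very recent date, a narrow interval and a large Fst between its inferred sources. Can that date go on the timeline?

Calculate Rst and expected local ancestry accuracy before releasing the date. In real human populations, the MOSAIC fits with the lowest Rst can give dates far younger than GLOBETROTTER's, even with tight intervals. A large source Fst is no reassurance, since it is practically unrelated to expected accuracy, which Rst tracks modestly.

**Diagnosis.** Rebuild sources a and b by assigning segments to their most probable ancestry, provided the minor ancestry is more than a trace. Estimate Fst, written F, from each source to every donor panel p. Rst measures how differently the panels relate to the sources:

Rst = mean over p of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

For expected accuracy, take haploid ancestry probabilities X at G positions and average [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G] over ancestries.

**Action.** Compare both values with those of the other communities, as Rst lacks an accepted threshold. If Rst is among the lowest, see whether one panel is nearest to both sources, and keep the date off the timeline until you have compared it with a second method's estimate.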